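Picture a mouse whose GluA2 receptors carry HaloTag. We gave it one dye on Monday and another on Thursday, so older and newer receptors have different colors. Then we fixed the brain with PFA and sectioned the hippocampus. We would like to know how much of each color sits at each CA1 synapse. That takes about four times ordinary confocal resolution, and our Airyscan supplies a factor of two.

We get the other factor by making the tissue twice as big. Now, you may remember that expansion involves a protease or hot detergent. But ask yourselves what holds our dye in the gel. Only the protein does. Cut or unfold that protein and the dye may leave with it. We don't know how much would go, and at twofold we needn't take the risk. So we leave the tissue unsoftened and put it in pure water. In this gel it only doubles, and PBS would just give away resolution.

Here is your day at the bench. Give the sections an hour in acryloyl-X, at 0.033 mg/ml in PBS. Next, shake them for half an hour on ice in the gelling mix. That is PBS with 2.7 M acrylamide, just 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 20 µg/ml 4-hydroxy-TEMPO, and APS and TEMED at 2 mg/ml each. Move them into chambers for an hour at 37°C. Trim the edges, and then wash in water at room temperature, three times, for an hour each time.

To mount one, lay it in a glass-bottom well and flatten it under a coverslip resting on four spots of silicone grease. Coating the well with 0.2 mg/ml poly-L-lysine plus 1:500 Photo-Flo helps with drift. Use the 40×/1.2 water lens on the Airyscan, sampling at roughly 57 by 57 by 230 nanometers. Register the colors, outline the synapses and remove local background. Before comparing old with new, turn both intensities into concentrations using standards imaged under identical settings.

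Will this work in your hands? Labs disagree, and with other recipes unsoftened brain can crack in water. So run a single section first. Measure landmarks, hunt for tears and distortion, and add up the signal above background in the same region before and after. Use that sum, because doubling every dimension dilutes the dye eightfold even when you have lost nothing.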